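Heat cells treated with the inhibitor GSK′872, and its target, the kinase RIPK3, shows no detectable change in stability. Such a change is a common test of drug binding, yet this compound binds and inhibits the purified enzyme. Nobody knows why the cellular test misses it. In general, when we detect an event through one of its consequences, the event can occur without that consequence.

**Exercise**

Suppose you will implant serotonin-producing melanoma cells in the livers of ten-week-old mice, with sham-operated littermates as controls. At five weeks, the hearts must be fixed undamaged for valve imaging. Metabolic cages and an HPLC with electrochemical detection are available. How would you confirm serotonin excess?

**Solution**

The tempting choice, the clinical urine marker 5-HIAA, is also a consequence. Serotonin excess corresponds to binding, and a rise in this metabolite to the stability shift, although only the logic is shared. Mouse 5-HIAA can remain near control values while the right heart valves remodel, possibly because serotonin is glucuronidated instead of oxidized. You could reject a sound model. Blood is a poor substitute, since peripheral samples may show no rise and ventricular puncture endangers the valves.

Measure serotonin itself in the final 24 hours of urine. Freeze samples promptly, then thaw, spin at 2,000 × g for ten minutes at 4°C, and acidify to pH 2–3. Quantify unconjugated serotonin and compare ln(serotonin/creatinine) with shams. Because experience differs among laboratories, keep 5-HIAA as a secondary measure and check which marker follows valve volume.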